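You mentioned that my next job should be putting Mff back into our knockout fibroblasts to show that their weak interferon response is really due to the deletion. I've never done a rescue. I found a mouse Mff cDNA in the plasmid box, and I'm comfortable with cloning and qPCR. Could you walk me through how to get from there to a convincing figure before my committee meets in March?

Use transient expression. Stable wild-type Mff can become excessively phosphorylated at its AMPK site and fail to restore interferon, though this may depend on the vector.

Sequence the cDNA, checking the isoform, C-terminal anchor and AMPK site (S146, depending on isoform). Clone it, untagged or N-terminally tagged, into pcDNA3.1.

Transfect knockouts with Mff or empty vector, and parentals with empty vector (1.25 µg per six-well-plate well). Around 24 hours later, compare total and phospho-Mff with parentals by blot. Stain for TOM20 and MAVS, looking for restored MAVS puncta, since reversing elongation doesn't prove antiviral rescue.

In parallel wells, measure Ifnb1 eight hours after mock or 1 µg/ml low-molecular-weight poly(I:C) transfection in three independent experiments, saving supernatants for ELISA. The blot, images and restored response make your figure. Allow about ten weeks.

If you need stable pools, include non-phosphorylatable S146A, select (typically 2 µg/ml puromycin, but do a kill curve) using a puromycin-resistant vector, and freeze early.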